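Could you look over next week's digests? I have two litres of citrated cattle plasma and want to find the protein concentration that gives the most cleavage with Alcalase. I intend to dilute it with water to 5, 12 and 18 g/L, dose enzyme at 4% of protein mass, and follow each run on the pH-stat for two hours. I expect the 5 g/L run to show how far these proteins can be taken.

Dialyse before you dilute. Small solutes in citrated plasma can cut measured hydrolysis by about a third even at 5 g/L, and adding water leaves their amount per unit of enzyme unchanged. Use 14 kDa tubing in cold distilled water, changing the bath until it stays near 1 µS/cm. Then remeasure protein and calculate your three dilutions and enzyme doses afresh. Your plasma may behave differently, so also digest untreated portions at 5 and 18 g/L. The gap shows what dialysis gains, and any slope it removes should not be blamed on protein concentration.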